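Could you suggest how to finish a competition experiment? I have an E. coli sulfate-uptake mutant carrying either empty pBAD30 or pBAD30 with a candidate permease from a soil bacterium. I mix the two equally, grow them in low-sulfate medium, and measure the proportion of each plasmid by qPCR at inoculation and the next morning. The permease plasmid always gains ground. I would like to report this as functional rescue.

Your construct would also gain ground if the empty plasmid were damaging its carriers. In strain GR536, unmodified pBAD30 promotes lysis through prophage ϕ80, and merely disrupting the cloning site reduces it. Whether your host behaves similarly needs testing.

1. Before mixing anything, grow both competitors separately, beside plasmid-free cells and cells carrying an inactive permease. Poor growth confined to empty vector suggests an artefact.
2. Take OD600 readings at six-minute intervals in low and ample sulfate. Use linear plots to find stalls below roughly 0.25, which next-morning qPCR cannot reveal. Lysis despite ample sulfate argues against starvation.
3. Near the stall, count viable cells and spot serially diluted supernatants on a sensitive lawn. The titre is plaques × fold dilution / millilitres spotted.
4. If empty vector fails, use the inactive permease as the competitor and excise any FRT-flanked host resistance cassettes with FLP. Verify that this reference now grows like plasmid-free cells.

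Report rescue only if the active gene wins specifically when sulfate is scarce. A transport claim also needs uptake data.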